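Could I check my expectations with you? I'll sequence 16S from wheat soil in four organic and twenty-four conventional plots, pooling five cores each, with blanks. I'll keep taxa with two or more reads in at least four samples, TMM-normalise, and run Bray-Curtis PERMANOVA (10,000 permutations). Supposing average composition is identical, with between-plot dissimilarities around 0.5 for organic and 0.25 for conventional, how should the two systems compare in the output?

Imagine finishing with clean blanks and good libraries, yet wrongly concluding that farming system shifts average composition. The filter is one possible source, since a taxon confined to organic soil must appear in all four plots to survive, while a conventional one needs only four of twenty-four. However, this mostly affects rare taxa that carry little weight in Bray-Curtis, so its effect should be small.

The larger problem is the permutation step, which no laboratory control can see. It assumes that plots are exchangeable, but your organic plots are twice as far apart, giving them roughly four times the variance. The average of four such plots will wander well away from the true centre, while the test judges that distance against a residual dominated by twenty-four tightly grouped plots.

As a rough calculation, taking variance as half the squared dissimilarity gives 0.125 for organic and 0.031 for conventional. The pooled residual is (3 × 0.125 + 23 × 0.031)/26, or about 0.042. With identical true averages, the expected between-group mean square is (24 × 0.125 + 4 × 0.031)/28, or about 0.11. That gives a pseudo-F near 2.7, whereas shuffled labels give values around 1. With variation spread over many taxa, that is likely to be well into the tail, and more permutations won't correct it.

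You should therefore expect PERMANOVA quite probably to report a significant difference, with R² around 9%, even though average composition is identical. An ordination should show the organic plots scattered widely relative to a compact conventional cluster. Report that spread using PERMDISP with the small-sample bias correction, and compare averages with a test that allows unequal dispersions, such as a modified pseudo-F with separate group variances and bootstrapping. Add organic plots if you can. The supported finding would be that organic plots vary more, and the ordinary PERMANOVA p-value would not establish a shift in composition.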